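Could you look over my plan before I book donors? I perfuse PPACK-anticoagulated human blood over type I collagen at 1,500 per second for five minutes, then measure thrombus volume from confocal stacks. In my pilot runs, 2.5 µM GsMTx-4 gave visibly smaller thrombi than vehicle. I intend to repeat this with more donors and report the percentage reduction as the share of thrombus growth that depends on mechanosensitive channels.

Add two arms containing 1 µM NF449, and make your main comparison NF449 plus GsMTx-4 against NF449 alone. At your dose, GsMTx-4 also cuts calcium responses through the ATP-gated channel P2X1 by about 40%. Ectonucleotidases keep that channel functional in whole blood, where it supports thrombus growth, so your planned percentage could overstate the mechanosensitive share. NF449 blocks P2X1 on both sides of the comparison.

1. Verify the block in Fura-2-loaded washed platelets, with external calcium and 0.32 U/mL apyrase to prevent desensitisation. NF449 at 1 µM should abolish the response to 10 µM α,β-methylene ATP. Test your GsMTx-4 dose in this assay too.
2. Divide each donation into four solvent-matched arms: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), and both (NG). Thirty seconds of GsMTx-4 pretreatment is enough to see an effect.
3. Measure the volumes and calculate 100 × (1 − NG/N) for each donor. This is the percentage sensitive to GsMTx-4 with P2X1 blocked.
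4. Also report 100 × (N − NG)/C, the same loss as a share of untreated volume, and state both denominators.

If NG falls below N, the peptide acts beyond P2X1. If N matches C, look for desensitised receptors or failed antagonist before interpreting anything. Don't treat the gap between these estimates and your original one as a pure off-target effect, because the pathways can overlap and NF449 leaves less thrombus to inhibit.

To check shear dependence, run collagen-induced aggregation in stirred suspensions, which GsMTx-4 should spare. Then describe your result as the P2X1-independent, GsMTx-4-sensitive component. Piezo1 is the leading candidate, but you would need genetic evidence to assign the effect to it.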